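A coatings tester would naturally assume that uncoated steel leaves virus alone. Over a day of wet contact, however, some steel greatly depletes certain viruses, and an effective antiviral coating can score around zero against it.

A behavioural scientist might equally trust mice that receive brain illumination but lack the protein that responds to it. Yet light during testing can abolish their preference for a novel maze arm, probably by distraction, masking any deficit in experimental animals. Both controls produce the very change being sought.

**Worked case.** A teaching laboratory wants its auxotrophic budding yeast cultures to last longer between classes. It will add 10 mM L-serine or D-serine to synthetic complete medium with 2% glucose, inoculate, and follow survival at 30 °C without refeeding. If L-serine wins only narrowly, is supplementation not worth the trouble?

The decision concerns adding nothing, yet the reference is another additive, whose benefits would cancel out. Like the steel and the light, D-serine shifts the baseline, so a useful preservative could be rejected.

For unknown reasons, 10–30 mM D-serine gives lifespans between those of untreated and L-serine cultures, whereas 5 mM does nothing. Its failure to replace the nutrient, or to alter pH at 10 mM, offers false reassurance. Because strains may differ, the laboratory should test both isomers at 5, 10 and 30 mM alongside plain medium, and decide from each one's gain over the plain cultures.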